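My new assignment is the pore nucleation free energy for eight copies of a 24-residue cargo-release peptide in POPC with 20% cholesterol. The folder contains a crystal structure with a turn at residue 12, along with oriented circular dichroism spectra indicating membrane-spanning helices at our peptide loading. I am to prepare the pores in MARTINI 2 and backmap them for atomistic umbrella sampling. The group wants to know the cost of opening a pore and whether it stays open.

Residue 12 is a turn in the crystal, yet the spectra indicate spanning helices. Copying that turn would strip out helical dihedral restraints and let peptides slip into the pore as U shapes. Those can persist for microseconds, surviving backmapping, adding tens of kJ/mol and perhaps hiding a metastable pore, all while the profile looks converged.

My most important step is therefore to assign all 24 residues as helical. The atomistic chains can still kink. I would retain the hinge only with evidence of sharp bending inside pores.

I'll track ξ, the smoothed fraction of a transmembrane cylinder's slices holding water or phosphates. Slices will be 0.2 nm coarse-grained and 0.1 nm atomistic, with their number set so each flat, bare membrane reads about 0.2.

After adsorbing the peptides onto one leaflet, I'll drive ξ to 0.7 over 50 ns using a 30,000 kJ/mol force constant. Then I'll hold for 5 µs, a wait that matters especially with cholesterol. An unlined defect means restarting with a target 0.025 higher. From there I'll climb to 1 by about 0.1 at a time, pausing 500 ns per step.

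Windows will be 0.05 apart through 0.7 and 0.025 apart thereafter, each equilibrated for 500 ns before backmapping. Each gets about 50 ns atomistically, at 5,000 kJ/mol through 0.7 and 10,000 thereafter. Weighted histogram analysis will exclude the first 10 ns. I need three complete replicas and a bare membrane control.

The helical default rests on little evidence, its energies lack experimental validation, and findings elsewhere are mixed. My peptide could be an exception. I'll count spanning and U-shaped copies going into and coming out of backmapping, and look for settled tilts and a flattening profile where lining begins. If affordable, a hinged run will be reported separately, without assuming the lower number wins.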